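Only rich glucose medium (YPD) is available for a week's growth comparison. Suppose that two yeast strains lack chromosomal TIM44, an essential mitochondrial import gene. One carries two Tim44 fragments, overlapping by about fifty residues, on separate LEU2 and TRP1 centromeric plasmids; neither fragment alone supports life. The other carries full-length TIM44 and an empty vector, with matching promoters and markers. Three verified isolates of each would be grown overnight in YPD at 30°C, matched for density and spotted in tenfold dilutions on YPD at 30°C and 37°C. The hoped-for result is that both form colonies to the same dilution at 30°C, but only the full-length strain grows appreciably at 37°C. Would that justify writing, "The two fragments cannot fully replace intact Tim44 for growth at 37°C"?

My eye goes first to YPD, because there's no selection for LEU2 or TRP1, and centromeric plasmids do get lost. But what happens to a cell that loses one? In the split strain it is left with a single fragment, which can't support life, so every growing lineage has to keep both. The control likewise has to keep full-length TIM44. The essential gene does the selecting for us.

The split strain does have two plasmids it can't afford to lose, against the control's one, so it will shed a few more dead cells. At a few percent per division, though, that's nowhere near a tenfold dilution step, and equal endpoints at 30°C would show that the inocula had comparable numbers of viable cells. Could heat raise the loss enough to stop growth? It would have to approach half of all daughters, and the control is keeping the same kind of plasmid at that temperature.

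The control can drop its empty vector and become a leucine or tryptophan auxotroph. YPD supplies both, though, and any resulting handicap would fall on the strain we hope to see growing. That wouldn't manufacture the difference.

Now, the overlap is more interesting. Fifty residues means about 150 base pairs of shared sequence, enough for yeast to recombine and possibly rebuild intact TIM44. Could that be what supports growth at 30°C? If so, those cells should also grow at 37°C, like the control. Recombination would give occasional heat-resistant colonies or erase the difference, so it can't explain the hoped-for pattern. And three verified isolates make a chance temperature-sensitive mutation an unlikely explanation.

What if the fragments are less abundant, imported poorly, or fall apart from each other when warm? Matching promoters doesn't exclude any of those, but they're all ways for the fragments to fail to replace the intact protein, and the sentence doesn't pick a mechanism. Nor does it claim anything about respiratory growth, so glucose is a fair test, and failing there is enough for "cannot fully replace".

So I'd go ahead on YPD as planned. If the isolates show that pattern, you're justified in writing the sentence as it stands.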